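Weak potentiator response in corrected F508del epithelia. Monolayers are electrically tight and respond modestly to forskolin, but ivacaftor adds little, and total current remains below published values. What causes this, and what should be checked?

The likeliest cause is too little corrected CFTR at the apical membrane, leaving ivacaftor little to potentiate. Tight junctions do not guarantee good differentiation or rescue. Assuming correction is pharmacological, check the following in order.

1. Correction may be weak. Lumacaftor or tezacaftor alone gives small responses, and serum reduces free drug. Try fresh 3 µM elexacaftor plus 3 to 18 µM tezacaftor for 24 to 48 hours. For gene correction, check the repaired fraction, but expect little ivacaftor response because wild-type channels already open well.

2. Ivacaftor may already be present. It persists after pretreatment and sticks to chambers, so its effect appears within the baseline and forskolin response. Chronic micromolar exposure also destabilizes corrected F508del. Omit it from pretreatment, clean the chambers thoroughly, and add 1 µM acutely from a fresh stock.

3. The cultures may express little CFTR. Use early passage cells after about four weeks at air-liquid interface, and confirm ciliation. Donor and medium can shift currents severalfold.

4. Recording conditions may limit current. Use 37°C, properly gassed bicarbonate buffer, amiloride and 10 to 20 µM forskolin. Phosphate-free buffer can lower drug-corrected F508del current while sparing wild-type. If yours has none, try 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄ in both baths, reducing KCl to match. Many published values use a basolateral to apical chloride gradient, so match this before comparing. Make it with sodium gluconate, since the phosphate effect needs apical sodium.

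The quickest test is one run comparing vehicle, correctors alone and correctors plus chronic ivacaftor, alongside non-CF cultures, with three inserts each. Finish with 10 to 20 µM CFTRinh-172 and compare the inhibited current, which is more informative than the ivacaftor step.

Low non-CF currents point to culture or recording conditions. An acute response that returns without chronic ivacaftor implicates pretreatment. If only the F508del cultures remain weak with phosphate and sodium present, blot for mature band C. Little band C indicates poor correction, whereas plenty suggests a potentiation problem, which you can test with 30 to 50 µM genistein. If everything checks out, try another donor and report rescue relative to your own non-CF controls.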